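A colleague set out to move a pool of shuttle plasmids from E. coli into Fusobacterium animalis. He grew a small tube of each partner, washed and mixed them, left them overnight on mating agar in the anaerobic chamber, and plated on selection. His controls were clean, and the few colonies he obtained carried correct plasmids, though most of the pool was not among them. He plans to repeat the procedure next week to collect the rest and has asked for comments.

Only about one untreated F. animalis cell in ten million to a hundred million becomes a transconjugant. His sparse plates are therefore normal, and an identical repeat will add just a few clones, some of them duplicates.

I would make two changes. First, he should suspend the washed recipient in 12% ethanol by volume for 15 minutes and rinse it before the donor goes in. A gain of around fourfold is plausible. If he is tempted by a 42°C pulse instead, he should expect little from it.

Second, he should calculate the culture size. An even pool of k plasmids needs about k × ln(20k) independent transconjugants for 95% confidence of getting them all. He should divide that by his efficiency and add a margin. Even a dozen plasmids call for 66 events, or roughly 0.7 to 7 billion untreated cells.

The ethanol advice has a narrow basis in one strain. Next week would be best spent splitting replicate cultures among ethanol, heat and no stress, tracking viability and colonies per mating, and then scaling up whichever yields most.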